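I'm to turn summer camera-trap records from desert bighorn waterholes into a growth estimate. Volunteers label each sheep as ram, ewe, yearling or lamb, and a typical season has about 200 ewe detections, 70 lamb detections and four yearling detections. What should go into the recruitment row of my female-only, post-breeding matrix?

Four yearlings looks too low for so many lambs. I suspect both sexes are being labeled ewes, so lambs per ewe, applied only to adults, would shortchange recruitment. I need R = lambs / (ewes + all yearlings), with R for adult females and 2R for yearling females, both halved for daughters. Doubling covers the young males, exactly so if the sexes enter equally and my model's yearling share matches the cameras'. Better forecasts aren't assured, so I'll check against later abundance. If the shortage runs through the seasons, I'll build it this way.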